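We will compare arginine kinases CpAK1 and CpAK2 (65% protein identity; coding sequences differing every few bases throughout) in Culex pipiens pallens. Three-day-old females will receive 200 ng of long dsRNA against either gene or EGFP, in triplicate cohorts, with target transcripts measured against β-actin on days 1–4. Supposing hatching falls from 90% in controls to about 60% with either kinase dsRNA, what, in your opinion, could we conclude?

Long dsRNA is cut by Dicer-2 into small interfering RNAs of about 21 nucleotides, which guide Argonaute-2 to cleave matching transcripts. Efficient cleavage needs close to perfect pairing, so specificity depends on whether another transcript shares uninterrupted stretches of roughly that length. Each dsRNA yields many different guides, which also dilutes the effect of any chance partial match.

With two related kinases giving the same phenotype, it is natural to wonder whether each dsRNA silences both. That would require shared runs of about 19 to 21 bases within the targeted regions. These coding sequences differ every few bases throughout, so any guide would carry several mismatches against the other transcript. The 65% protein identity does not alter that, and meaningful cross-silencing is very unlikely. The two treatments can be read as separate knockdowns.

The EGFP group accounts for the delivery procedure and the general response to 200 ng of dsRNA. Its 90% hatching indicates that these do little harm in themselves, while the measurements on days 1–4 will establish how far each target falls and for how long.

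Provided the transcripts fall and the hatching difference holds across the three cohorts, I would conclude that CpAK1 and CpAK2 each contribute to a female's production of eggs that hatch, and that neither fully compensates for depletion of the other. The effect is a drop of 30 percentage points, or a third in relative terms, with hatch failure rising from 10% to 40%. Analyse it with cohorts as the replicates, since eggs from one female are not independent.

Because knockdown is usually partial, the remaining hatching does not make either gene dispensable, and similar reductions need not mean identical roles. Impaired energy buffering during egg production or embryonic development would be a reasonable explanation, though these results would establish the contribution to fertility without locating the affected step.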